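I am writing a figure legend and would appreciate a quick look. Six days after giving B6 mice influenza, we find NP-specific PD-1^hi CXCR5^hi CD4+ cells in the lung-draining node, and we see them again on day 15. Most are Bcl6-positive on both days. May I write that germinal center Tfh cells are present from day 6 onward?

The usual move is to trust that gate, but it fills before germinal centers form. Expect only intermediate Bcl6 there on day 6 and far more on day 15.

Replace percent positive with Bcl6 mean fluorescence intensity, comparing your high gate with intermediate PD-1+ CXCR5+ cells under fixed boundaries. For both dates, count germinal center B cells and image GL7+ IgD-negative areas. Use your label only where germinal centers exist and Bcl6 clearly exceeds the intermediate level. Reports vary among labs, so check this in your samples before rewriting.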